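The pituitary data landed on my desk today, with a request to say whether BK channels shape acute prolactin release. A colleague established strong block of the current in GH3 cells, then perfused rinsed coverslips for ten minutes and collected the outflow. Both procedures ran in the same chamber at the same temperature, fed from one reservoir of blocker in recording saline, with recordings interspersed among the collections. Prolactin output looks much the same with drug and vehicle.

Ordinarily I would take the patch calibration as evidence that the channels were blocked, and the weakness of doing so is that potency may not carry over into culture medium. A drug can lose much of its effect there within minutes, even with no serum present. For an incubation in medium, I would want that medium tested on clamped cells before believing a negative result.

These cells, though, received saline from the very reservoir used for the recordings. The chamber and temperature matched, and block was being recorded between collections. The drug never entered culture medium, so I can use the calibration as it stands. I see no reason for extra recordings or a higher dose.

I will express each coverslip's output relative to its own baseline, compare drug with vehicle across independent cultures, and calculate a confidence interval for the difference. If that interval excludes a change large enough to matter, I will report that BK current makes little contribution to acute prolactin release under these conditions.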